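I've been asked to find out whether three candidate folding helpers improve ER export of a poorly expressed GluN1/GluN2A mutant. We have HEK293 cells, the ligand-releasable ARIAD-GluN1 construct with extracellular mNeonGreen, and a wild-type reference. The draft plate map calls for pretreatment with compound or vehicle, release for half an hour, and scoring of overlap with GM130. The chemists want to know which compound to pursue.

I could miss a real rescue this way. GluN1/GluN3A gathers in the Golgi, but even healthy GluN1/GluN2A can arrive at the plasma membrane with no rise in GM130 overlap. I'll extend release to 60 minutes and apply anti-mNeonGreen to fixed, unpermeabilized cells. My score will be background-corrected antibody signal over native mNeonGreen, scaled to released wild type, with no-ligand wells for every treatment. Since other labs report mixed findings, I'll check overlap and surface staining on wild type before using up any compound.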